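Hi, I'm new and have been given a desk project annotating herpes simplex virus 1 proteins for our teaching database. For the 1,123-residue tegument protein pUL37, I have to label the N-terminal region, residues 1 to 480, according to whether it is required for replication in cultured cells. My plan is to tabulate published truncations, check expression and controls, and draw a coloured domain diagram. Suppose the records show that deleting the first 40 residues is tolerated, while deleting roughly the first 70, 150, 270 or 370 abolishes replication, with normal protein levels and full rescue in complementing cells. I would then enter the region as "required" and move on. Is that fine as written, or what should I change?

The label makes a claim about residues 1 to 480 as a whole, namely that the virus cannot replicate without them. The supposed records show that four partial deletions prevent replication. Whether one follows from the other depends on why those mutants fail.

Normal protein levels argue against simple loss of expression or degradation. Full rescue in complementing cells argues against unrelated lethal mutations elsewhere in the genome. Tolerance of the 40-residue deletion shows that the extreme terminus is unnecessary. The defects can therefore reasonably be assigned to the truncated pUL37 proteins, but none of these controls shows that those proteins fold properly.

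That gap matters because the N-terminal half of pUL37 is a folded, largely helical unit. Cuts at about 70, 150, 270 and 370 all fall inside it, leaving between roughly 410 and 110 residues of an incomplete structure attached to the rest of the protein. Such a remnant could misfold, aggregate or obstruct the C-terminal portion, which has essential assembly functions, while still giving a normal band on a blot. Wild-type protein supplied by complementing cells could rescue that defect just as well. The four failures are consequently not independent confirmations, since all could share this cause.

The two explanations make different predictions for clean removal of the whole region. If it supplies an essential function, that mutant will also fail. If the remnants cause the damage, deletion through about residue 480 could restore replication. The listed series stops before reaching this deciding construct.

Keep the table and diagram, but change the entry to "requirement not established: residues 1 to 40 dispensable; deletions of about 70 to 370 residues abolish replication." Before closing the record, search specifically for a deletion of the entire region, since that result should determine any firmer label. It is clear that these records do not prove "required", although interference by leftover fragments remains only a risk.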